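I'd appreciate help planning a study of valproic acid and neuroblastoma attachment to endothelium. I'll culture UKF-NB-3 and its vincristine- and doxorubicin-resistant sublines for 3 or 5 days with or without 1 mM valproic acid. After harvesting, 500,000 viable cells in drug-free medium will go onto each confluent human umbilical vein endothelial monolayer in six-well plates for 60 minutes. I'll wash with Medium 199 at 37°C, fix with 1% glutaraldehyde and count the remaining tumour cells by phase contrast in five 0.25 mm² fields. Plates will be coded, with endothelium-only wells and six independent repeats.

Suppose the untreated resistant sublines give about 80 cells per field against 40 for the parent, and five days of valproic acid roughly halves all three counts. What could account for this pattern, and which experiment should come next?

This assay counts cells that grip endothelium firmly enough within an hour to survive washing. Your input is roughly 130 cells per field, so about 60% of resistant cells and 30% of parental cells attach. Valproate killing or slowing the cultures would hardly explain a halving, because you add equal viable numbers for only 60 minutes. The drug-free medium also places the effect in the tumour cells.

The likely explanation is that resistance comes with a more adhesive surface, while valproate, a histone deacetylase inhibitor, changes adhesion receptor expression over days. Treated resistant cells reach the untreated parental level but remain twice as adhesive as treated parents, suggesting that valproate acts on machinery all three share.

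Next, measure surface NCAM and β1 integrins by flow cytometry in all three lines, with and without valproate, at both times. Look for a receptor that shifts with resistance and moves back with treatment. Then block, knock down or restore it, as appropriate, and repeat the adhesion assay to test whether it drives attachment.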